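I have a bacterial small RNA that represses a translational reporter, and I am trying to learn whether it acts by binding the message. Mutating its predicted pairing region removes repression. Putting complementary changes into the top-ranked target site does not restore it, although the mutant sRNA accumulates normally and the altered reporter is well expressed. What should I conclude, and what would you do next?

Draw no conclusion yet. Those sRNA bases might contact two sites, and mending one leaves the other broken. Look through the whole leader and early coding region for further matches to the mutated segment, accepting weak ones and wobble pairs. Compensate the candidates individually and jointly, then measure each reporter with both sRNAs relative to its own empty-vector control. If only joint compensation transfers repression from wild-type to mutant sRNA, pairing is direct and both sites contribute. If you find no further site, or joint repair fails, consider misfolding, misprediction or an indirect effect.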